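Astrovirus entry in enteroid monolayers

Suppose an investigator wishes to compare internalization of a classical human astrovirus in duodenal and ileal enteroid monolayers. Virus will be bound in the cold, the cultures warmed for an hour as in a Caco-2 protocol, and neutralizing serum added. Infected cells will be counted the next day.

The hour comes from different cells. Even in Caco-2 cells, one astrovirus takes about twice as long to escape a particular serum as a particular monoclonal, so enteroid timing needs measuring. Warm paired cultures for 0, 30, 60, 120, 180 and 240 minutes, add serum to one of each pair, and divide its count by its partner's. Require almost no survivors at zero. Add times until the curve levels off and warmed samples flank half-escape, then interpolate. Compare the two intestinal regions at that escape time, using identical serum treatment.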